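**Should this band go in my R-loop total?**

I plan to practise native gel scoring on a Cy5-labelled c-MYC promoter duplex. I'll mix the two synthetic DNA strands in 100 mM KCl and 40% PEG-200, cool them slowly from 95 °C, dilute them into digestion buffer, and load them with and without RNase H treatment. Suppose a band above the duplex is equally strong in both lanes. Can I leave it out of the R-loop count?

**Best answer:** Yes, leave it out.

Discarding a band because it survives RNase H becomes risky after transcription. When T7 polymerase transcribes a short duplex with a G-quadruplex motif on the non-template strand, R-loops containing a short-loop DNA quadruplex can partly withstand a gentle digest, and scoring only what disappears then undercounts them. Laboratories disagree on the extent, so anyone with transcribed samples should identify both R-loop bands using nucleotide analogues and a quadruplex-only marker, then check whether their digest clears them. If it doesn't, they should count both in the untreated lane.

Your sample, though, goes from annealing to digestion without ever meeting a polymerase or any RNA. An R-loop needs an RNA strand paired with DNA, so whatever structure slows your band, it cannot be one. Folded quadruplex DNA is the likely occupant, since slow cooling in potassium and PEG-200 is how that marker is made.

You need neither analogue controls nor a harsher digest here. Exclude the band and record zero R-loops.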